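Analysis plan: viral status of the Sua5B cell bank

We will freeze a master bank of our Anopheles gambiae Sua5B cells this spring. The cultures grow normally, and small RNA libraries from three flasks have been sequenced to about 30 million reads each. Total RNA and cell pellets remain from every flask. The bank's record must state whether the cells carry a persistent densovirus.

Status will be assigned by testing this stock directly. One infected stock can yield abundant densoviral small RNAs while another of the same line yields essentially none, so read counts cannot clear the bank. How often this happens is unknown.

We will run RT-PCR on random-primed cDNA from total RNA, using two viral amplicons and ribosomal protein S7 as the host control, alongside positive, water and no-reverse-transcriptase controls. Because viral DNA can carry over, we will compare untreated, DNase-treated and RNase-treated aliquots. Signal that survives DNase and requires reverse transcriptase indicates transcripts, while signal that survives RNase indicates DNA. Both amplicons must agree.

Any viral reads will be plotted by position and strand, separating 18–23 nt from 24–32 nt. If antisense piRNAs cluster in one region, we will amplify outside it, since an integrated fragment could also give a product.

Infection and small RNA response will be recorded separately. An empty library alone will be entered as "undetermined; no viral small RNAs detected." A confirmed positive PCR overrides it, and "virus not detected" requires a controlled negative direct test.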